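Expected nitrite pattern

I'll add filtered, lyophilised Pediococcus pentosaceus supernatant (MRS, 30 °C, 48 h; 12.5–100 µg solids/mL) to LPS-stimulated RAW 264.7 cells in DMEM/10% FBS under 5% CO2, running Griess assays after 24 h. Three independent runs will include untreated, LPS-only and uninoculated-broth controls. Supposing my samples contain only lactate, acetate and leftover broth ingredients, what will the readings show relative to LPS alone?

I'll start with how much material actually reaches the cells. MRS contains roughly 50 g of solids per litre, so 100 µg/mL is about a 500-fold dilution of the supernatant. That gives roughly 0.2–0.4 mM lactate and 0.1 mM acetate at most, with lyophilisation possibly removing some acetic acid.

Could that kill macrophages and lower nitrite simply by leaving fewer cells? I would need appreciable acidification or acid concentrations in the many-millimolar range. Standard DMEM has about 44 mM bicarbonate, which easily absorbs this addition under CO2, and the osmotic change is negligible. The serum already supplies more lactate than the sample, and activated macrophages produce millimolar amounts themselves. Neither killing nor direct suppression by these acids is likely.

What else comes along with the broth? I estimate 2 µg/mL Tween 80, around 0.5 µM manganese and 20 µM citrate at the top dose, too little to damage membranes or disturb the medium's metal balance in 10% serum. Yeast and meat extracts can carry microbial stimulants through the filter, but these should add little beside a full LPS stimulus, and the uninoculated broth would reveal their contribution. Filtration removes the bacteria, so fermentation will not continue in the wells.

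I also wonder about the Griess reaction itself, since broth is brown and contains reducing substances. At this dilution, however, its absorbance near 540 nm and its capacity to consume nitrite should be slight against a typical signal of tens of micromolar.

I therefore expect nitrite to be essentially the same as with LPS alone, near 100% within ordinary assay scatter, with no meaningful dose trend from 12.5 to 100 µg/mL. Uninoculated broth with LPS should look the same, while untreated cells stay near baseline. A substantial dose-dependent fall would be hard to explain with only the ingredients you have supposed.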